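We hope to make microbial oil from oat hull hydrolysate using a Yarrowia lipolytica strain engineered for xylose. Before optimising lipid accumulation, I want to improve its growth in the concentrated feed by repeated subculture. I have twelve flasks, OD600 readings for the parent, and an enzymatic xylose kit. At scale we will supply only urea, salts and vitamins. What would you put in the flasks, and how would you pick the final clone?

Put 10 g/L yeast extract in about eight flasks, keep your scale-up recipe in the others, and inoculate every subculture at OD600 0.1 or under. Sparse starts expose cells to the inhibitors, while rich feeding helps growth continue through the xylose. With minerals alone, tolerance may improve in cultures that quit before using that sugar.

Pick the clone in concentrated scale-up medium, by xylose consumed and biomass reached, as only some may cope once extract is withdrawn. Applying this to Yarrowia is an extrapolation, so use your kit at early plateaus. If the mineral flasks already clear xylose, enrichment may be unnecessary.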